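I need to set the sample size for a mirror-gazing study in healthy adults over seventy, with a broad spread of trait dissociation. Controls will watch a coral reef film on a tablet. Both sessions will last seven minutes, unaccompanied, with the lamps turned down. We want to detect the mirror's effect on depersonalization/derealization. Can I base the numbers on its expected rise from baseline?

That calculation assumes that controls stay flat despite being given something to experience. Comparators with effects of their own eat into the detectable difference. I recall that virus-like particles lacking a target protein make a poor blank for bacterial capture, because they stick anyway, probably through their sugars.

The reef could be my sticky blank. If it halved the gap, I would need about four times as many people, and an underpowered result might persuade me that older adults resist induction.

In younger adults, passive nature viewing alone in dim light raises depersonalization/derealization at average and high trait levels. Past seventy, that is only a suspicion. I'll pilot mirror, film and a neutral factual article, read for seven minutes in the same light, with ratings before and after. Absorption gets its own score, since reading can increase it. If the readers' detachment stays steady, I'll make them my controls and size the study on a cautious estimate of the mirror-versus-reading difference.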